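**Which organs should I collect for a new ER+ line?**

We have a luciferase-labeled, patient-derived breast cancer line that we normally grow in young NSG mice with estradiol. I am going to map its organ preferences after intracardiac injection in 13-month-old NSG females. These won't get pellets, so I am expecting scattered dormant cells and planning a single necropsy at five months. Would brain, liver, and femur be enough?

Pilot the line in old mice before fixing either the organs or the date. A need for estradiol in young hosts may not carry over. Some FGFR1-amplified ER+ lines grow in both brain and body in aged NSG females without supplementation. Whether yours does is unknown, and waiting five months could mean missing serious disease.

Inject 500,000 cells into the left ventricle of aged mice and young ovariectomized mice, giving neither group estradiol. Follow them for three to four months, reading head and body signals separately against tumor-free animals. From the outset, apply humane endpoints for systemic burden, 15% weight loss, neurological signs, and problems eating or drinking. Survey organs broadly at necropsy.

If the old mice show more growth, design the main experiment around their rates and sites. If the young mice do at least as well, your line may not need an aged host to grow. If nothing appears, confirm that the cells metastasize in young supplemented mice.

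If you cannot fit in a pilot, plan for systemic disease, with regular whole-body imaging and a full necropsy.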